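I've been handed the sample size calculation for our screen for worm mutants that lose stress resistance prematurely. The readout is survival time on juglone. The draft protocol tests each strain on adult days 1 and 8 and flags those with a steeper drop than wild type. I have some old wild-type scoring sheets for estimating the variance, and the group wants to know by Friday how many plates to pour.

The only young time point is day 1, and that worries me more than the variance. Juglone resistance can be at its lowest then, below even day 12, and top out around day 3. Wild type might show no drop between our two ages. A mutant that merely matures faster could start higher and get flagged as aging early. More plates would fix neither problem.

So I need the curve before the power calculation, particularly as the reversal comes from one lab and early trends elsewhere are mixed. I'll ask for days 1, 3, 5, 8 and 12, timed from the final molt and run side by side on fresh plates, with at least three independent sets of twenty worms per age. The fall from the observed peak to old age will anchor my effect size. Candidate mutants will need their own time courses in case their peaks shift.

I'll also budget for paraquat and heat. Extra juglone uptake on day 1 is only a conjecture, defenses could really be maturing, and I want to know whether a hit extends beyond one chemical.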